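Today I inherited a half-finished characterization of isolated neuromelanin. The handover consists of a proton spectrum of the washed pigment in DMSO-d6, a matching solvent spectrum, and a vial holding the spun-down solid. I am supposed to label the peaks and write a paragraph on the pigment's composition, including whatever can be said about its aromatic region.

Above all, I must extract that same solid two or three more times before labeling anything. Neuromelanin is only about 5% soluble, so its first extract can give loosely attached compounds undue prominence. Checking against the solvent spectrum would leave every one of them credited to the pigment.

Each round takes 0.7 mL of fresh DMSO-d6 for about 1 mg, with 48 hours of very slow stirring and no sonication. I will spin it down and record the clear supernatant under matching conditions. So little solute calls for water suppression and thousands of scans.

A peak at 7.2 ppm should disappear over these rounds, so I must resist calling it melanin. The dolichol resonances at 1.6, 2.0 and 5.1 ppm should return each time. I will also measure diffusion by water-suppressed DOSY, question whatever travels faster than the 5.1 ppm resonance, and confirm connectivity by COSY and HSQC.

My paragraph can describe persistent lipids, but it cannot claim proof of covalent bonding or say how much melanin is present.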